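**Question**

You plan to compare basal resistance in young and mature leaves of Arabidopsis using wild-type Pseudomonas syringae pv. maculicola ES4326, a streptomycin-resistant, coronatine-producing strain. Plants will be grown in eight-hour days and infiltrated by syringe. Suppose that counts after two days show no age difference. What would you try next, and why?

**Model answer**

All the measurements depend on one biologically active treatment. Anything applied to make a measurement possible can also move the value, leaving no untouched baseline. Urethane given for retinal recordings, for example, slows the rhythm of degenerating mouse retina by an unknown mechanism, which only recording under other conditions reveals.

Here the inoculum is that treatment. If it disables a defence that is stronger in mature leaves, the counts will converge and a real difference will be overlooked.

The related strain DC3000 can behave this way. Its wild type can grow equally at both ages while a coronatine-deficient mutant grows more in young leaves, probably because coronatine dampens salicylic acid defences. That finding varies between laboratories, and extending it to ES4326 is a suspicion to test. I would infiltrate an existing coronatine-deficient ES4326 mutant beside its parent, verify equal starting counts, and sample at 48 hours in three experiments. Masking should show as an age × strain interaction, with the larger age gap in the mutant.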